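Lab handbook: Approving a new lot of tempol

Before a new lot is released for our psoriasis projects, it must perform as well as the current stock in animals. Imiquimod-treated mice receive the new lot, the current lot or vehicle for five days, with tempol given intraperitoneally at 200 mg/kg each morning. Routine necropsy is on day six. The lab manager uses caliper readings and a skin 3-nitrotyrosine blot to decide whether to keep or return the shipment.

1. On day six, measure thickness, then inject again. This keeps acute dosing out of the caliper readings.
2. Euthanize 30 minutes later and snap-freeze skin immediately. Nitration rebounds by 24 hours even in improving mice, so routine necropsy could condemn a good lot.
3. Stagger all injections, including vehicle, because unequal intervals could mimic unequal potency.
4. Judge the shipment only if vehicle skin exceeds healthy skin and the current lot lowers that signal. This checks the timing, which rests on limited evidence.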